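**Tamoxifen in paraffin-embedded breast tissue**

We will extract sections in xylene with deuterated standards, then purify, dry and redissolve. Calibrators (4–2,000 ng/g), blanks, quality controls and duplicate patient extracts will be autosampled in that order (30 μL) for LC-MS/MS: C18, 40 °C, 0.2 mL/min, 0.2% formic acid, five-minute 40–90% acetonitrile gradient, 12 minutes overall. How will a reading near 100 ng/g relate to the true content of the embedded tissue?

Let's follow the ratio we actually measure, tamoxifen over its deuterated standard. Xylene dissolves the wax and is a good solvent for this lipophilic drug. Once analyte and standard are in solution together, they share losses during clean-up and drying, and experience nearly the same ion suppression. The standard can't correct for drug that never leaves the tissue, but sections are thin, and tamoxifen's tertiary amine gives formaldehyde no ready way to cross-link it. We have little reason to expect a large trapped fraction.

Now we write out the injection order and consider carryover, since a hydrophobic amine can cling to the needle, valve or column. To inflate 100 ng/g by 10%, we need the equivalent of 10 ng/g left behind. That is 0.5% of the top calibrator, delivered straight into the patient injection. But blanks and quality controls run between them, both flushing the system and revealing any residue. If we take 0.1% as a rough working figure, even a preceding patient extract at 2,000 ng/g adds just 2 ng/g, and one at a few hundred adds well under 1 ng/g. The acid keeps tamoxifen protonated, and a warm C18 column taken to 90% acetonitrile should elute it within the run. Carryover could matter near 4 ng/g, but is unlikely to at 25 times that level.

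So, with blanks and quality controls passing, we expect a reading near 100 ng/g to be a fair estimate of the embedded tissue's content, roughly 85–115 ng/g at ordinary bioanalytical accuracy, with no appreciable upward bias. That figure describes the tissue as it sits in the block, on the mass basis used for calibration. It isn't automatically the concentration in the living breast, because processing removes water, fat and some drug before embedding.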